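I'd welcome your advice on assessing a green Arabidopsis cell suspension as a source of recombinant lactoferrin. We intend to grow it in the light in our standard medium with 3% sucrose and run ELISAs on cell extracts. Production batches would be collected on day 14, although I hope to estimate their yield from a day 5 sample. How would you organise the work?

I would measure on day 14 and make sucrose a variable. The reason comes from the moss Physcomitrella, where a line using the actin5 promoter loses most or all of its measurable tissue product over two to three weeks on sugar in the light. With sucrose, an early sample gives no warning. That is grounds for checking Arabidopsis, whose response could be quite different, especially as many green suspensions still need sugar to grow.

Wash one starter culture in sugar-free medium and distribute it equally among six flasks. Give three your normal sucrose and three none, keeping illumination and shaking identical. On day 14, weigh the cells, assay the extracts, and multiply lactoferrin per gram by cell mass. Use that total to choose, because a barely growing culture could be rich per gram and still supply very little.

If sucrose produces more, carry the cells through another passage in it and confirm the advantage. Keep your standard medium if the advantage holds, and otherwise drop the sucrose from production batches.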